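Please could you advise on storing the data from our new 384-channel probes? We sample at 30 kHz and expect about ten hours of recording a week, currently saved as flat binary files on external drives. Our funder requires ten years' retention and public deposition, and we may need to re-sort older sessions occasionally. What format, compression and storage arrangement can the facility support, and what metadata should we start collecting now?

I would keep losslessly compressed raw data on managed institutional storage, with an independent off-site copy, and publish in NWB format on DANDI. At 16 bits, each probe produces about 83 GB an hour, or 43 TB a year at your usage. Compression typically shrinks that two- to threefold, so budget about 20 TB per probe per year, per copy.

Acquire to a local SSD, then compress to Zarr with WavPack through SpikeInterface. If you prefer staying close to flat binary, mtscomp is simpler. Keep the unfiltered data for re-sorting, and verify that decompression reproduces it exactly before deleting originals.

Hold the latest three to six months and all sorting outputs on fast storage, then move raw files to tape or cold cloud storage, with checksums and an annual test restore. Ask the facility to confirm capacity, retrieval charges and funding beyond the grant, and contact DANDI early about your volume.

Start recording probe model and serial number, channel map, gain, reference, filters, exact sampling rate, insertion coordinates, synchronisation signals and stimulus or behavioural events. Add subject ID, species, strain, sex, age, session time, ethics approval, and sorter version and settings. Always keep the acquisition metadata files with their binaries.

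Convert one session now with NeuroConv and run NWB Inspector, which will expose missing details while people still remember them.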